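A library yeast knockout that survives a night of drug treatment seems to prove that the gene is unnecessary for survival. Yet a freshly made knockout can die under the same treatment. Repeated growth has probably enriched the library stock for compensating mutations.

Likewise, slow-growing yeast living on two overlapping halves of an essential gene can regain the whole protein overnight in nonselective medium, probably by recombination, and then look healthier. Both stocks appear to be taken over by cells relieved of their handicap.

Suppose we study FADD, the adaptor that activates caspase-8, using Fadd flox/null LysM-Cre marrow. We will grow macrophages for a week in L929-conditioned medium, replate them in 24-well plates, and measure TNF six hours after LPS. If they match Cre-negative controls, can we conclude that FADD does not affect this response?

This plan also expands cells under a handicap, which rewards any that avoid it. Cells escaping Cre would correspond to the recovered yeast, although they need no new mutation. They would make FADD look unimportant.

With caspase-8 itself, flox/null marrow in L929 medium can fail to give deleted macrophages, possibly because one excision kills progenitors early. Flox/flox marrow in high-dose M-CSF can succeed without necroptosis rescue. Results vary among labs, and the extension to FADD is only a suspicion, so test it as follows.

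1. Breed Fadd flox/flox LysM-Cre donors and Cre-negative flox/flox littermates.
2. Pilot their marrow in 100 ng/mL recombinant M-CSF, without necrostatin-1, beside the original cultures.
3. Compare yields, and check the differentiated cells by PCR and immunoblot. Escapers should retain the floxed allele and the protein.
4. Interpret TNF only from cultures that have lost FADD.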